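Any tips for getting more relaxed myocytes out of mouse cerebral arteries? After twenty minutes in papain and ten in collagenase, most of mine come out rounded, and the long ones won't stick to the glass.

You're most likely overdigesting. Try 10 to 12 minutes at 37 °C in papain (0.5 mg/mL with 1 mg/mL DTT), then 5 minutes in collagenase (1 mg/mL with 100 µM calcium). Lots vary, so pull pieces from the papain at 8, 12 and 16 minutes and keep the shortest time that releases cells easily.

Rough trituration is the next suspect. Wash three times in ice-cold, calcium-free solution, rest the pieces for 15 minutes, then give five to ten slow passes through a fire-polished pipette without bubbles. Check a drop every few passes. Cells that start long and then round up point to shear, while cells that emerge round point to the enzymes.

If they only round up in the recording solution, restore calcium in steps over 10 to 15 minutes. Keep the stock on ice and use it within about four hours.

For sticking, leave BSA out of the final washes and suspension, since it coats the glass. Let a small drop settle on an acid-washed coverslip for 20 to 30 minutes in a humid dish before starting slow perfusion. If cells still lift, coat with 0.01% poly-L-lysine or Cell-Tak.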